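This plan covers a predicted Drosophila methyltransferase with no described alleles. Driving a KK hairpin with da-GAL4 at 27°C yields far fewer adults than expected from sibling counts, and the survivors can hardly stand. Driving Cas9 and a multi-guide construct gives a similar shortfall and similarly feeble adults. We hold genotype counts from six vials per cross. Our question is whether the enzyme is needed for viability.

Poor survival has many causes, so RNAi and somatic CRISPR can agree on it even when their target is dispensable. Our conclusion will therefore rest on two independent, sequenced germline nulls. We will count trans-heterozygotes at 27°C against Mendelian expectations and control crosses, inverting vials before eclosion to retain feeble adults. A matching shortfall will support a requirement. If nulls are healthy, we will compare each reagent's affected-genotype-to-sibling counts between null and wild-type backgrounds, using an odds ratio and confidence interval. Protection would fit genetic compensation, while persisting lethality would indicate an artifact.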